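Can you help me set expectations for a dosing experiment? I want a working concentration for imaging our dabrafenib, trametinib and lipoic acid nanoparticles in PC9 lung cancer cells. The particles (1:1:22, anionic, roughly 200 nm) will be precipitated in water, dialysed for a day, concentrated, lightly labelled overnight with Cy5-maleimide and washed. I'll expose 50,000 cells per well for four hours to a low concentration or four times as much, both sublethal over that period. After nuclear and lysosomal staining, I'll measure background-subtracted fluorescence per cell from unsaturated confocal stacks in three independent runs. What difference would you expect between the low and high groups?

My readout is cell-associated Cy5, so I first wonder whether the dye drives entry. It would have to dominate the surface of a 200 nm anionic particle, which light labelling is unlikely to do. Both groups also share the same labelling density, so a modest effect largely cancels.

Could the dye travel separately? Maleimide needs thiols, which lipoic acid provides only after ring opening, so some dye may simply be adsorbed. Washing removes the loosest fraction, but any released later would also give a dose-dependent signal. I can distinguish these by location: endocytosed particles should give puncta overlapping lysosomes, whereas free lipophilic Cy5 tends to stain mitochondria and other membranes. A matched free-dye well makes that comparison easy.

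I also consider saturation of uptake and quenching in lysosomes. Either could compress the difference, but erasing it would require the low dose to be near the plateau already, which seems unlikely over four hours.

I expect the high group to be clearly brighter, by roughly two- to fourfold, with mostly cytoplasmic puncta, substantial lysosomal overlap and dark nuclei. I would use the low concentration if its puncta stand well above background, and otherwise the high one.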